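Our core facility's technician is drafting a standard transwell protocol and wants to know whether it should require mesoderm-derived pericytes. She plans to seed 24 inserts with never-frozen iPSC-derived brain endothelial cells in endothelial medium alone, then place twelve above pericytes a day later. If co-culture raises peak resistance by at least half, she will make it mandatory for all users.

Pericytes can clear that threshold simply because of how the controls are seeded. Skipping the ROCK inhibitor Y-27632 cuts monoculture peak resistance roughly in two, with no visible defect in the monolayer. Pericytes win back the peak, but the inhibitor alone reaches it, keeps resistance high for a week, and leaves no detectable co-culture advantage. She should give all 24 inserts 10 µM Y-27632 for the first 24 hours, and require pericytes for resistance assays only if they still meet her threshold.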